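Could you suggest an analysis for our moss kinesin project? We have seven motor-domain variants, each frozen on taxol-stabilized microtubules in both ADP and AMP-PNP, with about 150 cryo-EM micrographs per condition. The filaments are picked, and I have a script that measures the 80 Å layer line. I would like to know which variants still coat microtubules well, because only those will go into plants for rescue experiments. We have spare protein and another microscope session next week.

Choose your variants by the motor density in real-space averages. Your script responds to order as well as occupancy, so it could reject a variant that binds well but wobbles. Intensity scales roughly as f² × exp(−4π²σ²/80²), where f is occupancy and σ is root-mean-square axial displacement in ångströms. A full coat with 15 Å of displacement therefore scores like a rigid half coat.

1. Use next week's session to image bare microtubules and a saturated wild-type control, with replicates, under your sample conditions.

2. Look through the micrographs for shaggy coats, which suggest disordered motors. Exclude damaged microtubules and note how often they occur.

3. Align and sum segments in real space, without favoring those that look decorated. Compare the density outside the wall with both controls.

4. Average each sum along the filament axis. Match protofilament number and defocus, and scale the profiles to the tubulin wall.

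5. Integrate the outer density, M, over a band broad enough to catch smeared heads. Calculate coverage as C = (M − M_bare)/(M_saturated − M_bare). The integration matters most, because peak height and periodic contrast both fall with disorder.

6. Set your cutoff from the spread of C among saturated replicates, and bootstrap over micrographs for uncertainty.

7. Now run your script on summed power spectra. Substantial density with a strong line means ordered binding. Substantial density with a weak line means disordered binding, and that variant still qualifies for your plants. Consider dropping one only if its density is low too.

8. Test discordant variants and doubtful rejections by co-sedimentation in the same buffer and nucleotide, including a tube without microtubules. Do not presume that ADP samples bind sparsely, since mutations can uncouple affinity from nucleotide state.

C and its cutoff have little experimental validation, so check them against your controls and pellets. Very mobile heads can escape even these averages.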